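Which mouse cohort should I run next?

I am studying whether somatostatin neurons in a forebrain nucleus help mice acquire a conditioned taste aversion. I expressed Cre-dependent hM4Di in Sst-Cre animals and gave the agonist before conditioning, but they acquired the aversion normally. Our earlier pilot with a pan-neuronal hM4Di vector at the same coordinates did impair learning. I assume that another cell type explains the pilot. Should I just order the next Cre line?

Hold off, because both observations are compatible with somatostatin cells contributing. If they and their neighbors can each support learning, inhibiting them alone will do little, while inhibiting everything will cause a defect. You could work through every Cre line and get only negatives.

Use the pilot's defect as your starting point. In Sst-Cre littermates, compare pan-neuronal hM4Di with a Cre-off version, which leaves somatostatin cells free of receptor while inhibiting the others. Give each group agonist or vehicle during conditioning, include unpaired and reporter-only controls, and test drug-free. Ask whether sparing those cells reduces the agonist's effect on learning. If so, they are implicated despite your negative cohort.

Histology is essential here. The receptor must be absent from somatostatin cells and comparably expressed in the rest, or a poor injection could imitate recovery. Also check inhibition in slices, since your selective vector may just have been weaker.

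I am borrowing this logic from C. elegans, and it may not describe your nucleus. Recovery would support a circuit containing these neurons without showing that they act alone.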